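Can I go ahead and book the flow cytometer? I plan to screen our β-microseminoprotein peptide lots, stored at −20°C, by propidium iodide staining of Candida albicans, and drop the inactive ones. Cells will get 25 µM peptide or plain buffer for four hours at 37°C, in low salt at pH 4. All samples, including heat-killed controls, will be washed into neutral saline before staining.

Most people would ask whether acid upsets the staining, but your wash takes care of that. I'm more interested in the peptides going straight from storage onto the cells. When a reagent brings a bound inhibitor with it, any detector will faithfully report no effect, however sound the reagent is underneath.

In plating assays, these peptides can look inactive after storage, even at pH 4 without added calcium. Bound trace calcium is probably responsible, and EDTA revives them. I'd expect the problem to carry over to cytometry as too few stained cells, costing you usable lots.

Before booking, add a sample of each lot premixed with equimolar EDTA, 25 µM, and read it against cells given 25 µM EDTA only. That control will reveal whether the chelator alters dye uptake. Include known active peptide with EDTA, and plate part of each sample on the first run to check that staining tracks killing. Keep any lot that kills in the premix, and mark it as needing EDTA.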